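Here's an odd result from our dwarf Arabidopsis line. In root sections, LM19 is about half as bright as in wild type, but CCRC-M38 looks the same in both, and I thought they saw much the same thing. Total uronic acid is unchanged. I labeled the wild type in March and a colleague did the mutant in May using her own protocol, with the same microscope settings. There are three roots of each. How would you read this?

I'd read it as a protocol difference until shown otherwise, because genotype is confounded with operator, method and date. You're right that both antibodies recognize largely unesterified homogalacturonan, but they can respond differently to labeling conditions.

Compare the two protocols, starting with the buffer. The 0.5 M NaCl often used for CCRC antibodies can weaken labeling by LM antibodies, so if your colleague used it, it could have dimmed LM19 while sparing CCRC-M38. Next check the LM19 dilution and batch, and the secondary, since LM19 needs anti-rat and CCRC-M38 needs anti-mouse. Microscope drift is less likely, as it should affect both.

To settle it, cut both genotypes from the same root zone and put them side by side, with separate slides for each antibody. Have one person label them, with LM19 at 1:10 and no-primary controls, and image in one session. For LM19, wash and dilute the secondary in 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl, or in ordinary PBS if that worked in March. Keep CCRC-M38 in your usual buffer, and check that it isn't saturating the detector, which would hide a difference. Your existing blocks will do for this test, but aim for at least five or six plants per genotype, grown and embedded together, for publication.

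If the gap persists, altered methylesterification is plausible, since the epitopes aren't identical and total uronic acid says nothing about esters. Add LM20, and repeat LM19 after an hour in 0.1 M sodium carbonate to remove the esters. If that equalizes the genotypes, it supports an esterification difference. If not, consider reduced homogalacturonan content or accessibility.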